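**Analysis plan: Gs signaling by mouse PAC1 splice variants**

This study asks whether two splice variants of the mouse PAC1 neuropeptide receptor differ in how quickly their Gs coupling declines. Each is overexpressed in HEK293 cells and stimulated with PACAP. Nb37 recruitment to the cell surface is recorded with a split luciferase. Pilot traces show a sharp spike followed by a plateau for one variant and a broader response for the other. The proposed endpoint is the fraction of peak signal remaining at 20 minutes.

Taken directly from the pilot traces, this endpoint could mistake a fading Gq/11 signal for Gs desensitization. PAC1 can activate both families, and Nb37 recruitment can include a transient Gq/11-dependent component that raises the peak and exaggerates the subsequent fall.

**Primary measurement.** The endpoint will come from cells held in 1 µM YM-254890 to inhibit Gq/11, beginning with 30 minutes at 37°C and continuing through acquisition. Cells from the same suspension will receive 0.1% DMSO as a matched control. Both arms will be read for 5 minutes before and 30 minutes after PACAP or vehicle.

**Calculation.** Each well will be scaled to its baseline mean. Within each arm, ΔLum will equal the scaled PACAP average minus the scaled vehicle average. Inhibited ΔLum will represent Gs, and control minus inhibited ΔLum will estimate Gq/11, subject to crosstalk. Entire curves will be reviewed before extracting endpoints.

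**Validation.** Because the supporting evidence covers only VIPR1 and A2B, we will test that the inhibitor leaves each variant's response unchanged in Gαq/Gα11 double-knockout cells.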